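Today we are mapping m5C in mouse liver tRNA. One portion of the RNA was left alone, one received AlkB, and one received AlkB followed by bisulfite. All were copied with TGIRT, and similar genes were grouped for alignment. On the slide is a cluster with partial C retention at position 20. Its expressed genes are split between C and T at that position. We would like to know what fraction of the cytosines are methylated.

You may want to say that the T genes only dilute the signal, and scale it up. But a modified uridine here, probably acp3U, survives AlkB and often makes TGIRT insert G, which we read as C.

Write this down: retention ≈ f·m + (1−f)·e. Here f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is how often the U transcripts read as C. Imagine f and e are both one half. You get 25% retention with no methylation, and dividing by f makes it 50%. Deeper sequencing only makes that wrong answer more precise.

Instead, separate the genes by differences elsewhere in the read, never by position 20. Estimate f and e from your own AlkB-only library, since e depends on conditions. If the genes are inseparable, look for the miscall in clusters encoding only U there.

Accept m5C only if independently assigned C transcripts retain C, or retention clearly exceeds (1−f)·e. Otherwise, exclude the site and report probable misincorporation at a modified uridine. Naming acp3U remains an inference until something like mass spectrometry confirms it.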